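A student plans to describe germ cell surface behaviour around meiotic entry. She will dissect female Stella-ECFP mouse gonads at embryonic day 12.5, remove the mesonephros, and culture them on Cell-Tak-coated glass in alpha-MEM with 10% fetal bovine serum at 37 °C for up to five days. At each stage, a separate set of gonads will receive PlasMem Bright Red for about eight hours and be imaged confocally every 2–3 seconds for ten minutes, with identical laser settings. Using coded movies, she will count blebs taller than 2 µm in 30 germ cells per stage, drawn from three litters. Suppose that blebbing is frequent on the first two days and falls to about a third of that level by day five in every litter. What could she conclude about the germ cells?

My first thought is that developmental age and time in culture advance together, so could the early blebbing just be a reaction to dissection? Acute mechanical and temperature stress should subside over minutes to hours. Even the first movies follow about eight hours of labelling, and blebbing is still frequent on the second day. To explain a threefold fall, injury would have to cause about two-thirds of the early blebs and persist for a day or more in cells still surrounded by their own tissue. That seems unlikely, particularly as blebbing is a normal behaviour of primordial germ cells. A slower influence of culture remains possible, so I'd keep the claim to explants.

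Next I wonder whether she could simply be missing the later blebs. A bleb typically grows and retracts over roughly tens of seconds to a couple of minutes, against a frame every 2–3 seconds and 200–300 frames per movie. Blebs would have to become about ten times briefer to slip through. A 2 µm protrusion is also several times the lateral resolution. Each stage gets fresh dye and only one imaging session, so dye loss and light damage don't accumulate over five days. As long as cell outlines remain clear, I can't see detection losing two blebs in three.

The timing fits too, since female germ cells begin entering meiosis at about E13.5–14.5, and five days of culture should carry most well into prophase.

I think she could conclude that germ cells in these cultured ovaries bleb actively around the time of meiotic entry, and that this activity reproducibly falls to about a third as they develop further. That describes an association with stage. It wouldn't show that meiosis causes the decline, what the blebs do, or that the rates are identical in the embryo.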